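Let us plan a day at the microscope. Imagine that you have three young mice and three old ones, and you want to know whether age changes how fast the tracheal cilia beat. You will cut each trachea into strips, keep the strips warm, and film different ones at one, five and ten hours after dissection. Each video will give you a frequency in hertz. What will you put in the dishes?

Most people reach for medium with serum, and so pay for undefined ingredients that this measurement does not need. Fresh mouse trachea keeps its frequency comparably for twelve hours in 150 mM sodium chloride, 4.15 mM potassium chloride and 10 mM glucose.

Don't simplify further. In warm saline alone, beating stops within six hours. Potassium keeps it going, and glucose, which you include for anything over two hours, prevents later slowing. Dissect in the mixture, hold it at 37.5 °C without added CO₂, and film in about 100 µL at that temperature. Match young and old strips for time since dissection, because frequency rises by about a third later on.

Is it sure to work? No. The evidence is preliminary and covers only frequency in warm-stored mouse trachea. The tissue may supply its own calcium, magnesium and buffer, so perfusion or heavy washing could change things. For such uses, split several tracheas between this bath and L-15 with 10% fetal bovine serum, and compare them before and after a session. For our small, still dishes, use the salts and glucose.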